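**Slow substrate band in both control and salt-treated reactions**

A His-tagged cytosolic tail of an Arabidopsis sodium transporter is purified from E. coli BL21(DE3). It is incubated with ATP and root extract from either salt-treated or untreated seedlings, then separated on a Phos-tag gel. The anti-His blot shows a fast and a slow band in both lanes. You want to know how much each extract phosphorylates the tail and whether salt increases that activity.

**Possible cause:** E. coli can phosphorylate a recombinant protein, even one with no kinase domain. Phos-tag also detects that earlier phosphate, which inflates apparent activity, compresses fold differences and may occupy your sites. You cannot credit either extract until you have measured the starting shift. Evidence on how often this happens is thin, so test every batch.

**What to do:**

1. Run the purified tail, with and without phosphatase treatment, on Phos-tag and ordinary gels. A phosphatase-sensitive slow band unique to Phos-tag indicates existing phosphate. If there is none, go to step 5.
2. Treat the batch with alkaline phosphatase lacking a His tag in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Try six hours at 37 °C, using a pilot to find the dose and time at which the band stops fading. Include a mock incubation, and watch for precipitation or degradation.
3. Repurify on Ni-NTA, because leftover phosphatase would oppose the kinases. Dialyze into kinase-compatible buffer without phosphate or EDTA.
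4. Check for residual shift on Phos-tag before aliquoting.
5. Using one batch throughout, start with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract control and a complete reaction stopped at time zero.
6. Calculate f = slow/(slow + fast) for each lane. **Report f(end) − f(zero)**, even for treated substrate, since phosphate removal may be incomplete.
7. Compare salt-treated and untreated samples on one gel. Check loading on an ordinary gel, and confirm that phosphatase reverses the new shift.

**Limits:** Omit dephosphorylation if the kinase needs a priming phosphate, but keep the baseline. The net gain reflects all the kinases and phosphatases in the root extract and does not identify any one enzyme.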